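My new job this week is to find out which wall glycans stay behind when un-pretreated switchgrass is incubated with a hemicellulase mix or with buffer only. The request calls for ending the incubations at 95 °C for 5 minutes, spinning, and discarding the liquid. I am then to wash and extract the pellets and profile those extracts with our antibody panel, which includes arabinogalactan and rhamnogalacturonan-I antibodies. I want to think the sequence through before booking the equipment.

Raw switchgrass, a hot block and those two antibody groups make me pause. Heating an enzyme-free slurry of this grass substantially lowers the arabinogalactan and rhamnogalacturonan-I signals in its liquid at equal sugar per well. Were I profiling the supernatants, I would leave the buffer-only samples unheated and check whether the digests were sensitive too.

But the supernatants are going down the drain. Everything I measure comes from the solid residue, and heating barely changes the antibody profiles of un-pretreated solids. The extracts I make afterward are just the means of reading those solids. Switching to ice would gain me nothing here and would leave the enzyme intact during the washes.

So I'll give the digests and buffer controls the same 5 minutes at 95 °C, spin them, and wash and extract all pellets identically. I'll coat the extracts at equal sugar and compare the digested residue with its control across the panel. The heat stop stays, and I'm booking the block.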